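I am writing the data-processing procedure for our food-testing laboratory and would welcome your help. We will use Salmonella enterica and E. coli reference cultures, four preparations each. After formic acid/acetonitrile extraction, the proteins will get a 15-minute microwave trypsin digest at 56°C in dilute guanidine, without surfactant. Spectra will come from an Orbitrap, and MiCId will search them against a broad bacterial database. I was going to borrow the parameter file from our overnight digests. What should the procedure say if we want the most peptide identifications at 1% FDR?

Change the maximum number of missed cleavages to five before you use that parameter file. An overnight method will usually specify two, which would cost you more than half of your identifiable peptides. Your preparation leaves three to five sites uncleaved in many peptides, and admitting them typically makes the list two to three times as long at 1% FDR. The enlarged search space is a small price by comparison.

You would not discover this by reading the results at two, because the excluded sequences are never tested against the spectra. Write these steps into the procedure.

1. Check the other inherited restrictions. An upper mass of 6,000 Da works, and the permitted lengths and charges must also let large peptides through.
2. Export every precursor selected for fragmentation, whether or not it was assigned a sequence, and plot the neutral masses beside those from an overnight digest. A much bigger fraction over 3,000 Da is a sign of incomplete cleavage, though not proof. Do this even if the mean charge is an unremarkable 3+.
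3. Search a representative file from each organism with maxima of two, three, four and five. Hold the FDR and all remaining options constant, and record the peptide counts. Expect three to fall short of five by roughly a third. Five is not known to be the best value, so keep going if the numbers are still increasing.
4. Treat a large gain as showing incomplete digestion, and revisit the bench protocol. Try a longer incubation first, such as 60 minutes at 50°C. Its benefit has not been demonstrated, so run it next to the 15-minute version before changing anything.

In your validation documents, describe the improvement in terms of peptides. Protein totals and organism identification may not improve to the same degree.

Put five in the draft now, and finalize the higher setting when step 3 shows a substantial rise. Revert to two only if the counts stay flat or decline.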